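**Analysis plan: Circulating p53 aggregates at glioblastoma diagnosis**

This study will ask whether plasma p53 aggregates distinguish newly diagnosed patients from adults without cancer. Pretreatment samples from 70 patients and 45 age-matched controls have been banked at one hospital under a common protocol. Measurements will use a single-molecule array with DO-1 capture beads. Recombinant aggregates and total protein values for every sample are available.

**Detector selection.** We will first test DO-1 and PAb240 detection on twelve patients and twelve controls. DO-1 on both sides can count native dimers and tetramers, whereas PAb240 requires unfolding. Selection will depend on the area under the ROC curve and on controls lying near the blank. Recombinant aggregates will serve only as positive controls, because their signal favours DO-1 despite its poor discrimination in plasma.

**Quantification.** Results will be expressed as equivalents of epitope-peptide-coated silica particles, using a four-parameter logistic fit weighted by 1/y². The detection limit will correspond to the mean blank plus 2.5 standard deviations.

**Primary analysis.** With the detector fixed, we will estimate discrimination in the remaining participants and repeat the analysis after total protein normalisation. Extreme readings will prompt testing for anti-mouse antibodies.

**Interpretation.** Unfolded monomers may contribute, so material pulled down and labelled with the chosen pair will be sized against denatured monomer by super-resolution microscopy. Cutoffs will remain provisional until validated elsewhere. We will not infer TP53 status or specificity for glioblastoma.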